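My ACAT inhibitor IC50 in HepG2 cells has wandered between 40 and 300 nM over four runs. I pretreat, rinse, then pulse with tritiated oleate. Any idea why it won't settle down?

The rinse is my first suspect. Most ACAT inhibitors are reversible, so drug can leave the cells during the rinse and pulse, and small timing differences shift the apparent IC50. Cholesterol also builds up around the blocked enzyme, so rinsing may release a burst of esterification that masks the remaining inhibition. Keep each concentration present throughout: pretreat for a fixed hour, then add oleate-BSA directly for another one to two hours. Running this beside your current protocol on two or three days should show whether it gives a lower, steadier value.

If it still wanders, look at free drug concentration. These compounds tend to be lipophilic and bind serum, albumin and plastic. Use one batch of oleate-BSA, for example at 100 µM oleate, and make fresh serial dilutions in DMSO, finishing at 0.1% in every well.

Cell state comes next, since cholesterol supply affects ACAT activity and HepG2 cells clump badly. Seed a well-dispersed suspension, assay at 70 to 80% confluence, and fix the serum lot and time since feeding.

Before repeating anything, overlay your four curves as percentages of vehicle, because poorly defined plateaus can move a fitted IC50 severalfold. Next time, use half-log steps from 1 nM to 10 µM and define the bottom with a full block, such as 10 µM Sandoz 58-035. Agreement within two to threefold is reasonable for this assay.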